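An organism's earlier surroundings can shape its response after those surroundings are gone. Nematodes raised at 24°C instead of 20°C seldom form large stress granules in the gonad core during an identical heat shock, possibly through acclimation. A standard heat-shock reporter responds normally, so the obvious check misses the influence of rearing.

**Exercise**

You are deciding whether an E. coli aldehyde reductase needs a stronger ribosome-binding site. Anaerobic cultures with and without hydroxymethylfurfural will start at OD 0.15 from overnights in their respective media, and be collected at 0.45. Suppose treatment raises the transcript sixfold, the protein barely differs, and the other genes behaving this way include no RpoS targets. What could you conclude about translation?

**Solution**

With so little growth between preparation and measurement, the earlier state may persist. The overnight corresponds to rearing, and the missing RpoS targets to the reassuring reporter, although the mechanisms need not match. One third of the biomass is inherited, stable proteins included. Untreated fermenting overnights can induce detoxification genes through their own acetaldehyde, while treated ones may clear the additive and relax. That would shrink the protein ratio and make sound translation look poor.

You cannot yet blame translation, because the control may have inherited more reductase than the treated culture. Matched media allow this, and affected genes needn't be classic stationary-phase genes. Report induced transcript without a detectable protein difference after 1.6 doublings, naming carryover as plausible but unproven. Before redesigning anything, measure the reductase in both inocula and repeat after about eight exponential doublings.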